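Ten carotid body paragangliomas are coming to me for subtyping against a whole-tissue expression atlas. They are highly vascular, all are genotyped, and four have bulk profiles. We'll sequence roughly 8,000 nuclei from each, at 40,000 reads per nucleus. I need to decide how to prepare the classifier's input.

Sparse counts per nucleus hardly matter when I can add thousands together.

The doubtful step is letting a collection of isolated pieces speak for intact material. Sampling, recovery and signal per piece all differ, so the collection may exaggerate some components. Here, excess endothelial nuclei could carry a tumor toward the atlas's most vascular samples, and I'd end up labeling it by its vessels. Skewed proportions probably explain such misses, though not every lab sees them.

I'll therefore sum raw counts from just the neoplastic nuclei, chosen by markers and inferred copy number. Endothelial, immune, stromal and sustentacular nuclei stay out. The atlas does contain vessels, but subtypes that differ in vascularity can still be recognized from their tumor cells. An all-nuclei version will go through the same normalization, platform correction and projection, and I'll test both against the four bulk profiles. Where calls split, I'll lean on the neoplastic one and look at which normal cells were abundant.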